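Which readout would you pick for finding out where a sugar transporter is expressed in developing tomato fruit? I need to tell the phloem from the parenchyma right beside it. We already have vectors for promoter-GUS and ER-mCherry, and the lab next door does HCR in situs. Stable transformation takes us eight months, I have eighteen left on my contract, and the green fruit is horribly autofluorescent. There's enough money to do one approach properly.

I'd pick HCR on sections. It detects the native transcript at cellular resolution, and you could have an answer in two or three months. Either reporter would use most of your contract once you add fruiting time, and GUS product can diffuse across the very boundary you care about.

1. Choose the stage with highest expression by qPCR or public data.
2. Order about 20 probe pairs, avoiding related transporters, plus probes for a companion cell marker such as SUT1.
3. Vacuum infiltrate small pieces with 4% paraformaldehyde, fix overnight at 4 degrees, embed in wax and cut at 10 micrometres. The ethanol series removes most of the chlorophyll.
4. Image unstained sections before choosing fluorophores, and give the transporter the quietest channel, usually far red once chlorophyll is gone.
5. Run the marker alone first, then both together, with a no-probe control and calcofluor for walls. Cut bundles in cross section and lengthwise, as companion cells are tiny and phloem can lie on both sides of the xylem.

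Ask your neighbours for spare amplifiers for the pilot before spending much. If background still wins, chromogenic in situ on the same blocks avoids fluorescence altogether. If the transcript is too scarce, try laser capture and qPCR. I'd only choose ER-mCherry if you needed live imaging and someone could inherit the lines. In that case, score only cells with a clear ER pattern, since a little mCherry may miss the ER and move into neighbouring cells.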